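**When the dose defines the answer**

Related targets can need very different inputs, so a dose calibrated on the most sensitive understates the rest. Biochemists meet this when they block the proteasome subunit β5i with PR-957 and attribute the lost activity to it. One subtype needs more inhibitor, possibly because a neighbouring subunit alters the site. At the minimal dose, part of its contribution goes uncounted.

**Worked case**

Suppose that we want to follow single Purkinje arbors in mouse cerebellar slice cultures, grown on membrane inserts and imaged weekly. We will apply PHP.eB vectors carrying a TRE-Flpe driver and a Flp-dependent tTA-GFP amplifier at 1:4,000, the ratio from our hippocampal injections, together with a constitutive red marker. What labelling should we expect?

Once again, an amount deliberately minimised for one target is being asked to reveal another, which may need more before it responds. The driver is the limiting reagent, and Purkinje cells are the less sensitive subtype, probably because leaky Flpe ignites their feedback less easily. We should therefore suspect that infected cells will mostly stay dark in green, and that the cultures will be wrongly judged unsuitable. Blocking every proteasome of a subtype is desirable, whereas here we want only a few cells to respond, so excess driver also spoils the result.

In adult mice, Purkinje cells need about 1:30, some 30–300 times more driver than hippocampal neurons. That is only a starting point for cultures. Treat sister slices at 1:3,000, 1:300, 1:30 and 1:10. Keep the amplifier concentrated and constant, since activation falls nonlinearly with genomes per cell, and select the ratio that leaves green arbors separate among the red cells.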